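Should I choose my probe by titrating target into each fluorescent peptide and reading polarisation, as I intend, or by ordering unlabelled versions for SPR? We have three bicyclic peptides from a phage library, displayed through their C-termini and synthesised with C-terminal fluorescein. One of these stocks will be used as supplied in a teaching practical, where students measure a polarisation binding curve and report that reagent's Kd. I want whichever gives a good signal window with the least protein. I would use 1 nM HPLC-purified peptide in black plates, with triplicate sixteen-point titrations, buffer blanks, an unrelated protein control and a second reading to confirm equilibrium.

Polarisation registers how far fluorescein rotates between absorbing and emitting light. To turn that into a Kd, binding must slow the dye, the signal must track the fraction bound, and the mixture must be at equilibrium with a known free protein concentration. The result then describes the labelled peptide.

Usually the unproven step comes next, when that number is assigned to the unlabelled molecule. Here nobody takes that step. The students will use the same fluorescent stock and report its own Kd, so any contribution from the dye is part of the right answer. The label also sits where the phage was attached, making it less likely to obstruct binding. SPR on unlabelled versions would characterise different molecules on a surface and tell me nothing about the polarisation window.

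Could the dye remain mobile when the peptide binds, or the target be too small to slow it much? Either could give a shallow curve, but the titration displays that directly, and it would be a legitimate reason to reject a probe. Free fluorescein would also compress the window, though HPLC purification makes substantial contamination unlikely. A brightness change on binding could shift the fitted midpoint, but the same readings already contain total intensity, so that possibility needs no extra experiment.

I also consider depletion, which would matter if a Kd approached the 1 nM probe concentration. That would show itself as saturation at a few nanomolar protein and would affect how the curve is fitted, while still revealing how much protein the practical consumes. Buffer blanks establish whether the signal clears background, the unrelated protein addresses general stickiness, and the second reading tests equilibration. Sixteen points in triplicate should distinguish any differences large enough to matter in a classroom.

The selection experiment is essentially a rehearsal of what the students will do. Go ahead with the polarisation titrations as designed, and take the peptide that gives a clear, reproducible window with the least protein.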